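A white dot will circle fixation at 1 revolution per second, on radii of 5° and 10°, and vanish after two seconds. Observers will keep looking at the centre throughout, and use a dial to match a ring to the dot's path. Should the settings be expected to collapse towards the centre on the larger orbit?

Model answer: Losing the dot is unlikely, since attention can follow about twice this rate.

A subtler concern is that a response can fail at speeds that perception still handles, so that its errors pass for perceptual ones. Saccades to revolving targets do this, for uncertain reasons. They fall short, apparently according to linear speed, and a gain (amplitude divided by radius) of 0.85 requires staying below about 20°/s. These dots travel at 31 and 63°/s.

However, that shortfall needs a saccade, and these observers answer by dial with their eyes still. It gives no reason to expect a collapse on either orbit. The saccadic ceiling does not apply, so run both radii at 1 rev/s and read the settings as perceptual reports.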